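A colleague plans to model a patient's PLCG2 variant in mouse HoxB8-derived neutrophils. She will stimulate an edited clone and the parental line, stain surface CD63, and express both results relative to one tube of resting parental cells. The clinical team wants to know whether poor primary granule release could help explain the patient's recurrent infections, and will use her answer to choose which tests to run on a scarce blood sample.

The plan needs resting variant cells before it can guide that choice. Losing PLCγ2 lowers resting surface CD63, so stimulated knockouts look dim even though their fold rise is comparable to controls or greater. If this variant behaves similarly, a shared baseline would confuse a low start with a weak response. She should report each line's fold rise over its own baseline, plus its absolute increase, since a normal ratio can conceal a smaller gain. Any resting shift warrants a permeabilized stain for total CD63 and an independent clone.

She should also assay myeloperoxidase (MPO) in supernatant from the wells she stains. With the *Yersinia* effector YopH, MPO release is blocked while CD63-positive cells stay near half their uninhibited level. That contrast depends on separate assays with different bacterial doses, which is why sharing wells matters.

Across three independent experiments, she should compare how much the variant reduces each baseline-subtracted response. If the readouts agree, she can give the clinicians the CD63 result. If they differ beyond noise, she should confirm with elastase and advise them from the released enzymes.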